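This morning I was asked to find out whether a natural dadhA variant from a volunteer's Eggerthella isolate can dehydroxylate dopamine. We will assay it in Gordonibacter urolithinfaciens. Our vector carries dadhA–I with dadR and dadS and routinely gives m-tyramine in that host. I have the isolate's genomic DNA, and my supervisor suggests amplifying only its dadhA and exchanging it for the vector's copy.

Swapping the single gene is what most people would try first, and here it is right. Small inserts fail when an Eggerthella enzyme reaches Gordonibacter without its own cluster's accessory genes, including the unlikely-looking dadhD and dadhE. Our vector already supplies the complete dopamine cluster and is active in this host, so nothing is being left behind. I will replace dadhA, sequence the plasmid to confirm that its neighbors are intact, and compare m-tyramine formation by LC–MS/MS with the parent construct and an empty vector.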